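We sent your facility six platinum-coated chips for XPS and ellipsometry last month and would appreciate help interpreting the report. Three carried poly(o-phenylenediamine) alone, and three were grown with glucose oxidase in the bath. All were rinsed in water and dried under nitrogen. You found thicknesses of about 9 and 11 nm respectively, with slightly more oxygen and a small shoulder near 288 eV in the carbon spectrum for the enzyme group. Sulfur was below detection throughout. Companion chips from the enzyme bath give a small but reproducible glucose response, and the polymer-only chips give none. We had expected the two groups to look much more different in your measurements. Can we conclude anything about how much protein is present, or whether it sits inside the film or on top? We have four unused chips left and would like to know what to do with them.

Active enzyme is present, but these data establish neither its amount nor its location. The 288 eV shoulder fits protein amide carbon, although oxidized polymer and contamination can contribute. Similar spectra are unsurprising because both materials are rich in carbon and nitrogen, and a little protein leaves sulfur below detection.

If entirely protein, the extra 2 nm would represent roughly 0.25 µg/cm², around a monolayer or less. That is only a guide, since enzyme can alter polymer growth. The molecule is also nearly as large as the film is thick, so it may be both embedded and exposed.

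Assuming your four chips are uncoated, I would do this:

1. Grow polymer alone on two, then soak them in enzyme at the usual concentration and exposure time, without monomer or applied potential.
2. Grow the other two with enzyme as usual.
3. Measure all four glucose responses before and after an hour in buffer containing 1 M NaCl and 0.1% Tween 20.
4. Rinse thoroughly with water and submit one from each pair for angle-resolved XPS, keeping the others for a peroxide-based activity assay against enzyme standards.

Activity surviving only on the co-deposited chips supports entrapment, while similar behavior in both pairs suggests adsorption. A stronger amide signal at grazing emission would indicate protein near the surface, provided the chips are smooth.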